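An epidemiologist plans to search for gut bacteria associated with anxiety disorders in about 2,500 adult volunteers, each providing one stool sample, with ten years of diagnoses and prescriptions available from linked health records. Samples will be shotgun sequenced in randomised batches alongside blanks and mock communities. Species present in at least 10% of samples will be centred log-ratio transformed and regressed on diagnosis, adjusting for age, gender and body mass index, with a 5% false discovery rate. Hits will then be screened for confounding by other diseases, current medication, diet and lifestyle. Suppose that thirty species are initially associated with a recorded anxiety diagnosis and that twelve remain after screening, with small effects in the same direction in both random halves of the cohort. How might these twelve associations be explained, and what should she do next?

Agreement between halves argues against chance, but both halves share any confounding. The screen covers only current medication, whereas people with an anxiety diagnosis are likely to have had more past antidepressants, benzodiazepines and perhaps antibiotics. Drug effects on gut bacteria can outlast treatment, for months or longer with antibiotics, and could plausibly produce associations this small.

The twelve species could therefore reflect earlier treatment, consequences of anxiety or a contribution to it. She should next use the ten years of prescriptions to adjust for cumulative exposure and time since last use, and examine diagnosed people with no recorded treatment. Associations that persist would merit replication in an independent, prospective cohort.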